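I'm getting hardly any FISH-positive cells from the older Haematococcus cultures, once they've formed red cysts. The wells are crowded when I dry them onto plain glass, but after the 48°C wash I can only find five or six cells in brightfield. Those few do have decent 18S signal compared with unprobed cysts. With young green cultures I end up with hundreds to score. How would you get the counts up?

Your cysts are washing off the glass. Their rigid, round walls make little contact with it, and the signal in the survivors suggests that hybridization is working.

- Switch to poly-L-lysine coated or positively charged slides.
- Rinse the fixed cysts in water to remove salts and loose mucilage, then spot a thinner layer, since crowded cells peel off together. Dry at 46°C for 20 to 30 minutes.
- Cover them with a thin film of 0.1 to 0.2% low-melting agarose and dry again before the ethanol series. Lower slides gently into the wash, and rinse by dipping.

Compare coated slides with and without agarose against plain glass, photographing the same fields after drying, dehydration and washing. That shows both where you lose cells and which fix is enough.

If retention is still poor, hybridize and wash in low-binding tubes, pelleting at about 2,000 g for three minutes, and mount at the end. Check the surface for floating, lipid-rich cysts before discarding any supernatant, or collect them on a polycarbonate filter instead.

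Once you have hundreds, recheck the positive fraction against unprobed and nonsense-probe cysts. Your five or six could have been unusually permeable, but I'd only add a wall treatment if many of the newly retained cells are dark.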